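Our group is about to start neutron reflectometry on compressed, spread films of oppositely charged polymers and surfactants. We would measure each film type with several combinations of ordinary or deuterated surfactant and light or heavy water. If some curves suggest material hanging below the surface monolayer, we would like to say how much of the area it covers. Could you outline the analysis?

Each curve comes from a separate film whose isotopes highlight different components. Fitting them together assumes that one structure describes them all.

That assumption runs into trouble for spread hyperbranched polyethylene imine/dodecyl sulfate at 40 mN/m. Deuterated surfactant on D2O resolves no underlying patches, while ordinary surfactant on D2O and deuterated surfactant on air-contrast-matched water jointly fit about 40% coverage. How general this is has yet to be established, so test your films whenever any curve shows underlying material.

Begin with shared coverage, then free one curve at a time, allowing zero. Retain sharing if it performs about equally well. If one curve clearly gains, try other plausible polymer profiles and proton exchange fractions with coverage shared. Only when those fail should you try separating that curve, describing a zero as "no structures resolved."

To test for a real difference, use ellipsometry on repeat films of each composition at equal pressure, with bare liquid signals subtracted and readings averaged over time. Claim an isotope effect only if a reproducible shift matches the fitted change.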